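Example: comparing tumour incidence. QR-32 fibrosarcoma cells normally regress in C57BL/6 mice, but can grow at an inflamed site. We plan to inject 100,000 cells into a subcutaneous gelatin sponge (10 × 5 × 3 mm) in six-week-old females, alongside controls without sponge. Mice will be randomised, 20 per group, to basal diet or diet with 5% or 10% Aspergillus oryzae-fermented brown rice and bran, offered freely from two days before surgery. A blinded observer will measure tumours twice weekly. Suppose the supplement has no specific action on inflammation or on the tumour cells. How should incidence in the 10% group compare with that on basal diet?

Let's follow a QR-32 cell into the sponge. Within hours, neutrophils arrive around the foreign material, exposing it to oxidants and growth factors. Over the following days, that environment helps its descendants grow where they would normally regress. For diet to matter, something in those surroundings has to change.

Could the 10% diet leave the host underfed or unwell? Substantial calorie restriction can suppress tumours, but we would need a sustained shortfall. Rice and bran are digestible food, so even if the supplement supplied a third less energy than chow, dietary energy density would fall by only about 3%. Freely fed mice can readily make that up.

Could unfamiliar food reduce eating just as our cell arrives? Any reluctance should be mild and largely over within the two-day lead-in, while the dip after surgery affects all sponge groups. Our cell should meet essentially the same inflammation and nutrient supply on either diet, and routine body weights would reveal a surprise.

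We therefore expect about the same incidence in the 10% and basal sponge groups, with few or no tumours without sponge. With 20 mice each, the groups may differ by a few animals through chance, but we expect no systematic reduction.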